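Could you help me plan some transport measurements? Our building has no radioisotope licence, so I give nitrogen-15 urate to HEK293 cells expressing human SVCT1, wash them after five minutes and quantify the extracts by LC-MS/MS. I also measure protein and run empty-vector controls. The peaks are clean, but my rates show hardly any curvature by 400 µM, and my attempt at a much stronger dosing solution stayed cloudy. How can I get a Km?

Make the dosing solutions in Krebs–Ringer buffer with 20 mM CAPS at pH 10, which will take you to 1.5 mM. Expect about as much uptake at a given concentration as at pH 7.4. Discounting for urate dianion and alkaline stress would wrongly rule this out, because SVCT1 does not show the predicted loss in such short incubations. Your detector makes no difference to that.

Modest changes have not been excluded, so begin with a check.

1. Dose both cell lines with 10 µM labelled urate at each pH, keeping sodium equal. Confirm linear uptake and cell integrity.
2. Divide cellular pmol per milligram per minute by medium pmol per microlitre. Subtract the empty-vector clearance at the same pH.
3. Estimate the pH 10 to pH 7.4 ratio and its confidence interval. If it departs substantially from one, settle for neutral clearance over the soluble range.
4. Otherwise, collect the entire curve at pH 10, multiply clearances by concentration and fit v = Vmax × S/(Km + S).

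State the pH with your constants. Km will probably lie near your highest dose, so expect wide uncertainty.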